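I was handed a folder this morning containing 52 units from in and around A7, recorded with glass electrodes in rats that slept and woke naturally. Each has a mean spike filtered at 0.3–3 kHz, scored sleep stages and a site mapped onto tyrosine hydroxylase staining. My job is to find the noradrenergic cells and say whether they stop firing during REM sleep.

I cannot choose cells for their REM silence, since that would assume the answer. Width is unreliable too, because an ordinary spike stretched evenly can last as long as a noradrenergic one. Insisting on a notch could cost me most of the cells I want.

What I need is a trough that lags out of proportion to the first phase. I will hide the firing data, point each main peak up, and time two landmarks from a consistent onset: the return through baseline, D2, and the subsequent trough, D3. Even stretching leaves D3/D2 near 1.5, so my candidates will be those above about 1.7. That figure lacks independent validation. I will move it to the gap in my histogram, or abandon the split if none appears.

Only candidates sitting among stained neurons will count as putative noradrenergic. With those labels fixed, I can uncover the sleep data, check that the ratios hold across states, and test REM firing. I will then rerun the test with borderline cells switched.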